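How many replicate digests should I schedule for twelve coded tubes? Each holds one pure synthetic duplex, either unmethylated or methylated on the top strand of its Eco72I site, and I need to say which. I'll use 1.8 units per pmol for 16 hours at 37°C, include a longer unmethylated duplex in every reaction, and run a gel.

Failed digestion is the usual fear, but your longer duplex will expose that in any lane.

More interesting is your use of a single modification as an off switch. Suppressed activity often persists, as when people told to stop aiming in a reaching test probably still aim a little, inflating estimates of unconscious learning. Such a remainder misleads when the conclusion depends on its being zero.

Here it is substantial. Eco72I cuts roughly half of a hemimethylated duplex under your conditions, whichever strand is marked, so a percentage of methylation would read low. But each tube holds one of two pure species, and half cut is easily distinguished from completely cut.

Schedule one digest per tube, with your customary confirming repeat. Wherever the internal control has cut completely, call a surviving full-length band methylated and its absence unmethylated.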